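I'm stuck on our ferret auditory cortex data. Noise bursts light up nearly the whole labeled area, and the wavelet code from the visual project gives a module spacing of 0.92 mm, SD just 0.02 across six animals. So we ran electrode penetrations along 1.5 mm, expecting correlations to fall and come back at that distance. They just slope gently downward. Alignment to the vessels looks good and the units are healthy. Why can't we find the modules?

Most likely there are no 0.92 mm modules in these responses, and the electrodes are right. Wavelet code returns a spacing even for a smooth map, because masking leaves a plateau whose edges can drive the fit. Narrow bandpass filtering can also turn noise into patches. An SD of 2% across animals is suspiciously tight and points to similar masks or the settings inherited from the visual project.

The quickest test is to fill each animal's mask with a constant correlation and run the identical fit. If your code subtracts the mean, use a smooth blob plus matched noise instead. Compare real and control spacings, paired by animal. If the controls also give about 0.92, drop the number. Crop the masks too, and shift the filter cutoffs and wavelet search range by about 30% each way. A real spacing stays roughly put, while an artifact tends to follow the mask or settings.

Then plot correlation against distance from imaging data without spatial filtering. Real modules should give a trough near 0.46 mm and a rebound near 0.92, which your penetrations spanned.

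It remains possible that shared drive from the noise bursts hides finer structure. Subtract each site's mean evoked response and recompute correlations in both datasets. Next session, record spontaneous activity and tones 10 to 20 dB above threshold under light anesthesia. If those also decline smoothly, report the decay length and no detectable periodicity.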